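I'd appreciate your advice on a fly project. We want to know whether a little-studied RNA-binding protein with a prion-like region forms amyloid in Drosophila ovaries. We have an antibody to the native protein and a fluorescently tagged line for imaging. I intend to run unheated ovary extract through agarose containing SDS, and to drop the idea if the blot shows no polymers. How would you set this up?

The polymer signal on such a blot comes from material that resists detergent and also travels into the agarose. Some amyloid does not make that journey unheated. In baker's yeast, YFP-tagged Ogataea methanolica Sup35 N domain forms polymers that enter only once boiled, and they partly endure the boiling. I suspect they are simply very large and very stable. A native fly protein is a long way from that case, though I wouldn't count on it being conventional either.

Put your extract in loading buffer with 1% SDS and 50 mM DTT. Boil half for 7 minutes and rest the remainder at room temperature for the same time, because heat can remove a smear as well as uncover one. Run both on 1.8% agarose with 0.1% SDS, beside S. cerevisiae [PSI+] lysate as a control that should collapse.

Treat a smear from either half as a lead, with or without collapse. Then ask whether assemblies in the tagged ovaries are both stained by thioflavin T and resistant to hexanediol after permeabilization. Keep the project open until you have read both lanes.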